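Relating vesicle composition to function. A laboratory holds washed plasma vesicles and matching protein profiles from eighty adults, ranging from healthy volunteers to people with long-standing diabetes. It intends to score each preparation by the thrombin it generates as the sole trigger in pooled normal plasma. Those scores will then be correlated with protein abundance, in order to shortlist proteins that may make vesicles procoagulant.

Generate the scores in plasma treated with antibodies against tissue factor pathway inhibitor (TFPI), and collect that plasma in low-contact-activation tubes. A correlation needs trustworthy values at both ends of the range. Merely withholding corn trypsin inhibitor and phospholipid leaves TFPI free to damp weak samples, whose curves then repeat badly and fail to finish. Their endogenous thrombin potential cannot be calculated, and their peaks are exaggerated for lack of the alpha-2-macroglobulin correction. Keeping them distorts the protein shortlist, while dropping them removes the contrast it depends on.

1. Bleed pool donors into Sarstedt Monovette 0.106 M citrate tubes, or a tested equivalent, and discard the first tube. This limits background activation that could be mistaken for vesicle activity.
2. Centrifuge for 15 minutes at 2,000 g at room temperature. Pool the plasma, centrifuge again and store aliquots at −80°C.
3. On the day of use, hold thawed plasma at 37°C for 15 minutes with inhibitory anti-human TFPI antibodies. Begin at 100 µg/mL and titrate using weak preparations and blanks.
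4. Mix 70 µL of this plasma with 10 µL vesicles and 20 µL Tris-buffered saline containing 0.5% albumin. Treat calibrator plasma identically. Leave out phospholipid, which hides differences between samples, and corn trypsin inhibitor, which suppresses their contact-pathway signal.
5. Warm for 10 minutes, start with calcium and fluorogenic substrate, and read for 90 minutes.
6. Confirm that treated blanks are flat, healthy samples finish and duplicates agree. These checks matter because the supporting evidence is modest, especially for tube choice.
7. Rank the preparations by peak thrombin and correlate the ranks with protein abundance.

If tissue factor makes the shortlist, preincubate vesicles with an antibody blocking it and look for a longer lag time, alongside a known positive control. The scores cannot reveal proteins that act by regulating TFPI, and they are not validated predictors of thrombosis.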